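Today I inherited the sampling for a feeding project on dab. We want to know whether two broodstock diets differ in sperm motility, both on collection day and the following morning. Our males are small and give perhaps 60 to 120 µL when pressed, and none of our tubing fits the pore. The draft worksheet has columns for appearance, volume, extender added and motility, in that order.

That column order implies the milt sits undiluted while I inspect and measure it. Without a catheter I will almost certainly collect urine as well. In Senegalese sole, urine seems to start sperm swimming too soon, and a few minutes' wait reduces both motility and survival in storage. If dab behave similarly, uneven delays could blur a diet effect. Collecting directly into extender would remove the wait without sacrificing any drops.

I'll begin with 240 µL of modified Leibovitz in a 1 mL syringe, four times my low estimate, pushed to the very tip, with the reading written down. Only then will I pick up the fish, massage the testes gently several times and stroke along the ducts to the pore. Every drop, including the first and any with urine, goes straight into the liquid with gentle mixing.

The rise in volume is my yield, which I can verify by pipette if it is tiny. Next I'll add enough extender to make four volumes per volume of milt. Where there is already too much, I'll log the true dilution as total over milt. Tubes go over ice and then into the 4°C fridge.

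For scoring, I'll mix 1 µL with about 20 µL of seawater and read at 30 seconds, three times per sample. I'll do this promptly, since extender only slows the decline, and repeat it next morning. Motionless samples are useless for breeding but belong in my results, so each diet gets a proportion still motile and a motility among those.

I can't assume that what suits sole suits dab. Beforehand, I'll check that the extender doesn't activate their sperm, then try preloaded and dry collection on each of several males, alternating which comes first, and compare fresh and stored motility. Any claim about fertility would need eggs.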